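Anyone reading a genome annotation tends to take the gene list as a full inventory. In certain methane-oxidising archaea, however, one of two mcrA copies runs off the edge of an assembled segment, and the software ignores the stump. Searching the raw DNA can recover it. An inventory includes only the forms that its method can recognise.

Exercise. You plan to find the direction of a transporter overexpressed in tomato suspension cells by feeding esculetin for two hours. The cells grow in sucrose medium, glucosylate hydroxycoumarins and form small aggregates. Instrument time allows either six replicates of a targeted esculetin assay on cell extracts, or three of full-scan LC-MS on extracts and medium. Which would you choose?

Solution. The targeted assay takes stock of a changeable substance by one signature, so anything altered goes unlisted. It resembles the annotation, esculetin glucosides resemble the ignored stump, and the full scan is the return to raw DNA. Unlike a gene copy, though, esculetin can also leave the cells, so the search must extend to the medium.

Cellular totals will read low, perhaps unequally between lines. In fraxetin-fed tobacco cells, an exporter can elevate the free compound while stripping the much larger conjugate reserve, giving the appearance of import. Tomato may or may not do likewise.

Choose the full scan, and base direction on parent plus conjugates in both fractions. Include unfed controls to establish which derivatives come from the dose, and calibrate with esculetin and its glucoside esculin. Add up the moles in cells (C) and medium (M), and confirm that the lines give comparable recovery. Export should reduce C/(C + M) relative to controls, and import should increase it.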